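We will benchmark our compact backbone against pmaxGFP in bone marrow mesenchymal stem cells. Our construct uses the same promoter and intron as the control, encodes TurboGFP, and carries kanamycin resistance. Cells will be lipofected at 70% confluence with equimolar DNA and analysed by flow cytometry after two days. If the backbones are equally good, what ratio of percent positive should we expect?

The proposal compares two groups on a score that responds to something besides the property of interest. Whichever group has more of that extra ingredient will seem to have more of the property. Neuroscientists meet this when inferring excitatory connections from how well one neuron's firing predicts another's state: predicting silence also scores highly, so unconnected pairs crowd the top ranks.

Here the extra ingredient is the reporter's signal per cell, since faint expressers are lost in autofluorescence. Expect your ratio to the control to fall below one even with equal backbones, which readers would mistake for a design failure.

The direction is a known property of these proteins. Exchanging pmaxGFP's reporter for its nonaggregating relative TurboGFP reduces both intensity and apparent efficiency, though aggregation is an unproven explanation. No standard correction factor exists. Please add the control backbone carrying your exact TurboGFP insert, including its start context, and repeat on separate days. Your construct's within-day ratio to that plasmid is the one that should approach one.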